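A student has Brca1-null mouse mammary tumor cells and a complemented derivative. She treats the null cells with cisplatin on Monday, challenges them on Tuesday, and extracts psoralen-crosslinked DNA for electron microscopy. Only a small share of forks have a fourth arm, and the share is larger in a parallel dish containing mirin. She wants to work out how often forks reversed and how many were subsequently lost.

A fourth arm appears only if a fork reverses and the arm lasts until extraction. Call those probabilities f and s. The visible share is approximately R = f × s.

With inhibitor, R′ = f′ × s′. Taking 1 − R/R′ as the fraction destroyed requires both s′ = 1 and f′ = f. The second assumption is unsafe. Monday's dose can promote repriming, and mirin suppresses detectable gaps from that pathway, possibly favoring reversal. This shift is still a hypothesis, but it would raise R′ even with nothing degraded.

She therefore needs s near 1 without mirin, which the complemented cells provide. Comparing their reversal with and without Monday's dose tests whether f falls. They adapt more weakly, so this gives the direction of change without fixing f in null cells.

She must assess loss separately. Under both schedules, she should label with IdU for 20 minutes, follow with CldU plus cisplatin for 60 minutes, and measure IdU on bicolor fibers. Mirin-sensitive shortening indicates low s. If it disappears after pre-dosing, while internal gaps increase and complemented cells reverse less, the evidence favors low f.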